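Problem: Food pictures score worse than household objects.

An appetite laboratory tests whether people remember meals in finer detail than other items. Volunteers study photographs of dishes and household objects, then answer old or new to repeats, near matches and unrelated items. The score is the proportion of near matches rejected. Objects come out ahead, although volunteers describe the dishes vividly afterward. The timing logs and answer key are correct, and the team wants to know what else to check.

Possible cause: The score rewards forgetting as well as precise memory. A volunteer who never recalls the studied stapler will reject its near match, just as one who notices a different hinge will. Confidence ratings do not resolve this.

Remedy: Run fresh volunteers with a revised test.

1. Provide "old" for exact repeats, "similar" for items resembling a studied one, and "new" for unrelated items. Use a fixed instruction script.
2. Include unrelated items in both categories.
3. Calculate P(similar | near match) − P(similar | unrelated) per volunteer and category, and make a paired comparison.
4. Keep recognition separate, as P(old | repeat) − P(old | unrelated).

Next, inspect the category with fewer "similar" answers to near matches. Surplus "new" answers point to retrieval failure, while surplus "old" answers point to confusion with the original.

The ranking may flip, but support for that possibility comes from emotional scenes and may not extend to food. Check by also calculating P(new | near match) − P(new | repeat) and comparing the two orderings. If repeats often attract "similar", volunteers may be using it to mean "unsure".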